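A fruit fly neuron can branch slightly differently when it carries a disabled version of a protein that blocks synaptic release. That version is meant as the control for the working protein, but may retain some activity. Measured against it alone, the working protein's effect can look too small.

In RNA splicing reporters, a supposedly neutral insert can contain an overlooked motif that suppresses a splice site. Real suppressors then resemble the control and are dismissed as inactive. In both cases, the reference does some of the treatment's work.

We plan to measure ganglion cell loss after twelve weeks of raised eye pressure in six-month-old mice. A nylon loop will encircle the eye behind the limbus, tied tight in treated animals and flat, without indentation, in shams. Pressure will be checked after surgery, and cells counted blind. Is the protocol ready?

Here too, the baseline is an intervention, and any effect of its own gets subtracted.

| Case | Reference | Unwanted action |
|---|---|---|
| Fly | Disabled blocker | Alters branching |
| Splicing | Neutral insert | Suppresses a site |
| Mouse | Flat loop | May raise pressure |

Injured shams would make hypertension seem less damaging. Unlike a motif, though, this fault may be undetectable at the outset. In rats, even fully grown ones, flat loops can leave pressure normal initially and double it within three to five weeks, apparently by tightening. In mice this is a suspicion, which needs a pilot.

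Before starting, follow flat loops, very loose loops and unoperated mice weekly for at least five weeks. Loose loops should show visible gaps above the conjunctiva after the final throw. Photograph them and copy those that stay normotensive. Then check every group weekly through week twelve, against an acceptance rule set beforehand from mouse baselines.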